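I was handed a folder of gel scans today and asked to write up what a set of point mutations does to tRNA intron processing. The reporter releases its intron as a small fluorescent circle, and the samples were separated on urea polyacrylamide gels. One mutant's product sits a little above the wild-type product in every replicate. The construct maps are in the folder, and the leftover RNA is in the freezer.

What can I actually claim? I want to write that the enzyme cut farther out, but that assumes the gel measures only length. A closed RNA can keep some structure in urea, and these substitutions travel with the intron into the circle. A different fold would recur in every replicate, so reproducibility settles nothing. My leading candidates are conformation and modification, though the evidence for either is thin.

I need the joins themselves. I will predict each circle from its map, make cDNA, and amplify with outward-facing primers. Products spaced one circle length apart would support circularity. Then I will sequence them and compare each with its own precursor. Only retained exon bases or missing intron bases would justify saying that a boundary moved.

For now my draft will read, "The mutant migrates more slowly, and the cause is undetermined." I am leaving out even "consistent with altered cleavage," because readers would take it as the answer. If the joins agree, I will state that no splice-site change was detected.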